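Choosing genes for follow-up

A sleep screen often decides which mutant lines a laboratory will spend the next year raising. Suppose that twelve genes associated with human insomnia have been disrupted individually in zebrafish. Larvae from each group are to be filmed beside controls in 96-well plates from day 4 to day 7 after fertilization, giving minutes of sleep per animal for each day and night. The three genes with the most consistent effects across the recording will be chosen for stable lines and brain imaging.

A useful ranking requires larvae that remain vigorous, because sluggishness can be scored as sleep. Replenishing open wells daily leaves a repeated rise and fall in salinity, a possible but unproven cause of their reportedly weaker activity.

Therefore, run every plate sealed. Oxygen seems an obstacle, yet these larvae suffer no evident harm. Bring the medium to rim level, dry the rims, and press on optical adhesive film, leaving it until recording ends. Include surplus animals and discard data from wells with bubbles, which can distort tracking. Rank genes only after verifying that controls stayed rhythmic and active through the last day.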